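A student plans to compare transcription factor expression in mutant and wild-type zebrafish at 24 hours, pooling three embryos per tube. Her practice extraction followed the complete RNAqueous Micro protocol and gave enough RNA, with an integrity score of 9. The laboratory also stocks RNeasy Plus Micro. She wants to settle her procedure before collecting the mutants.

Choose RNeasy Plus Micro and check for residual genomic DNA.

1. Why switch? At low input, its gDNA Eliminator column removes nearly all DNA. RNAqueous's DNase leaves more, and some can survive redigestion, inflating expression. Evidence is limited, so she should check.

2. How should she check? She should run qPCR on 2 ng of RNA without reverse transcription, targeting a multicopy repeat and a gene amplifiable from genomic DNA, with no-template controls. The repeat catches residue the gene misses.

3. When is extra DNase needed? If the gene amplifies, she should digest and retest. For faint repeat signal alone, digestion is optional.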